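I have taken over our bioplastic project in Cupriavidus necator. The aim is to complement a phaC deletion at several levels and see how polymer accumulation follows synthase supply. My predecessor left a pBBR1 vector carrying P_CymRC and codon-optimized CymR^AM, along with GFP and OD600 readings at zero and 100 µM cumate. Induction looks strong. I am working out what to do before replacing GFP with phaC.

I should restore Ser110 and Ala171 in the repressor first, retaining its codon optimization and P_CymRC. On pBBR1, the evolved S110G and A171V residues increase background expression and shorten the adjustable range. Strong induction tells me nothing about either problem, and stray synthase could accumulate polymer before I add anything.

The reverted cassette is the tightest starting choice, but support comes only from E. coli and Burkholderia on this backbone. I will therefore compare it with the evolved and canonical circuits in Cupriavidus, and check whether my strain consumes cumate.

I will use solvent alone and roughly 3 to 200 µM, continuing until output levels off. From (fluorescence − blank)/(OD600 − blank), I will assess leak, peak output and usable dose span individually.

Next come a synthase western and the more demanding test, which is polymer in uninduced cells versus the deletion strain without phaC. Meaningful accumulation would send me to single-copy integration and another test. Because CymR itself can affect physiology, I also need empty-circuit and circuit-free controls, both with and without inducer.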